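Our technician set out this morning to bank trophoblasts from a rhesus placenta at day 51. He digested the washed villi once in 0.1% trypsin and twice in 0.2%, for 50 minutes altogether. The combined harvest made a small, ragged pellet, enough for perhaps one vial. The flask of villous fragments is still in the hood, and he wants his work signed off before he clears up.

Save that flask, since it probably holds most of the cells worth banking. Set the first pellet aside, as early harvests tend to be impure and freeze badly. Give the fragments five further agitated digests in 0.2% trypsin, each for 30 minutes at 37 °C, quenching each supernatant with 10% serum. Pool, filter, separate on 30%/65% Percoll, wash and freeze in 10% DMSO. Expect little stroma after plating. Because support for this cutoff is limited, culture samples of both harvests for 24 hours, looking for at least 90% cytokeratin 7-positive, vimentin-negative cells.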